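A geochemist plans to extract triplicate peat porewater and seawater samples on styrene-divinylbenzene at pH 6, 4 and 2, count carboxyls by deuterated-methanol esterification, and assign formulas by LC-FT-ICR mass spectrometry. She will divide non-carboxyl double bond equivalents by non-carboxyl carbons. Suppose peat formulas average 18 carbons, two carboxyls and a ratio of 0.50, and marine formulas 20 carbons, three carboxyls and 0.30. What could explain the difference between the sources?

Let's turn the ratios back into structures. Peat has 16 non-carboxyl carbons carrying about eight double bond equivalents, enough for two benzene rings. Marine material has 17 carrying about five, consistent with several aliphatic rings and a double bond or two.

If our structural reading proved wrong, could size be responsible? Double bond equivalents include a constant of one, which inflates the ratio for small molecules. But 1/16 and 1/17 differ by only about 0.004, against a gap of 0.20. Even putting the marine 5.1 equivalents on 16 carbons gives just 0.32, so size cannot explain it.

A fault that triplicates would miss is consistently incomplete esterification, since unlabelled carboxyls count as skeletal unsaturation. One missed group would take peat from 8/16 to 7/15, or 0.47. To reach 0.30, we would need to miss four or five per molecule beyond the two detected, which is implausible.

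Extraction and ionization could also reproducibly favour certain molecules. That may change the size of the gap and limits our conclusion to the detected material, but identical processing is unlikely to create so large a contrast from similar mixtures.

We are therefore most likely seeing a real difference in carbon skeletons. Peat supplies aromatic, lignin- and tannin-derived compounds, preserved where oxygen is scarce. Marine material comes largely from plankton and microbes, and prolonged degradation, including photochemical loss of aromatics, leaves more saturated, carboxyl-rich alicyclic molecules. The ratio also counts rings and ketones, so aromaticity is an inference, though the likeliest one here.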